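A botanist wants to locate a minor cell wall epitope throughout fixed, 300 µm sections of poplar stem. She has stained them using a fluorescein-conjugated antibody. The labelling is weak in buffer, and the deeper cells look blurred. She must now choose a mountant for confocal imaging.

Her weak label, fluorescein, is a xanthene dye.

1. Why does that count against standard RIMS? Its concentrated iohexol (Histodenz) dims xanthenes, and higher concentrations dim them more.

2. What should she try instead? She should replace much of the iohexol with other index-raising solutes. OPTIClear contains, by w/v, 20% N-methylglucamine, 25% thiodiethanol and just 32% iohexol, at pH 7-8. She can mount in it after six hours' immersion at 37 °C.

3. Will that preserve everything? No, it only lessens the loss. Evidence for plants is lacking, so she should compare surface brightness before and after immersion.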